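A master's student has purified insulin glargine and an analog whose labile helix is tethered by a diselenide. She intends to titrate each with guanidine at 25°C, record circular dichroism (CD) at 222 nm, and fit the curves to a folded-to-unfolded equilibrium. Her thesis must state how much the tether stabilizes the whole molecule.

**1. What would a quick answer get wrong?**

It would present the fitted difference as an established global gain. For this analog, the two-state fit implies roughly fivefold slower hydrogen exchange in the core, but the most protected amide slows less than 1.5-fold. The fit might be counting a helix that melts separately, or a real gain might be hidden because the amide exchanges through partial openings. The mismatch is known with CD at pH 4 and exchange at pH 2 to 3, so conditions could contribute too.

**2. What should she measure and calculate?**

She should apply both techniques to both proteins, matching buffer, pH and temperature and minimizing dimers. Exchange can be followed by serial TOCSY NMR spectra of 60 μM protein in D2O with 10 mM deuterated acetic acid, at pH 3.0 and 25°C. Glargine is mostly dimeric there. If broad lines obscure amides, 10% deuterated acetic acid at pH 2.1 weakens dimers, though it can mask local protection differences. The CD buffer must then change too.

She fits the slowest core amides' peak decays to obtain rates, k, and calculates ΔΔG(exchange) = RT ln[k(parent)/k(analog)], with RT = 0.592 kcal/mol. This goes beside ΔΔG(CD), the analog's unfolding free energy minus the parent's.

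**3. Which value belongs in the thesis?**

Agreement within error lets her keep the CD value. A large exchange shortfall reveals disagreement without explaining it, and nobody has established which estimate is more accurate here.

If one number is essential, she repeats exchange in guanidine up to the onset of unfolding, monitoring dimers and confirming EX2 behavior, in which rates reflect opening equilibria. A rate ratio rising toward exp[ΔΔG(CD)/RT] favors CD. Only a ratio remaining near one as unfolding begins favors exchange. Until the disagreement is resolved, she reports both and calls neither the global gain.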